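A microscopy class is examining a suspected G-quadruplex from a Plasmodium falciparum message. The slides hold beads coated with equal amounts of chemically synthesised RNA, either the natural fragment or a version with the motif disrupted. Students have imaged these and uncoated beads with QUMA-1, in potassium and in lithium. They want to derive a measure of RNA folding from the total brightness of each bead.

Begin with the sources of light. Below detector saturation, their contributions add, so an object's intensity is I = B + R + D, where B is background, R comes from dye on RNA, and D comes from dye on DNA.

Subtracting background leaves R + D. In a fixed malaria parasite, D appears to be substantial, so this difference overstates R and nuclease digestions are needed to separate the terms.

These beads carry chemically synthesised RNA, which brings no genome or DNA template with it. Hence D = 0, and the ordinary subtraction holds: R = I − B. No digestion is needed. Estimate B from uncoated beads of the same size in the same dye and buffer.

Because loading is equal, differences in R reflect how the dye responds to each RNA. Potassium favours quadruplexes far more than lithium does, so calculate Δ = R(potassium) − R(lithium) for each fragment. A positive Δ that diminishes with motif disruption supports quadruplex formation. It shows that the fragment can fold, leaving its state in living parasites open.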